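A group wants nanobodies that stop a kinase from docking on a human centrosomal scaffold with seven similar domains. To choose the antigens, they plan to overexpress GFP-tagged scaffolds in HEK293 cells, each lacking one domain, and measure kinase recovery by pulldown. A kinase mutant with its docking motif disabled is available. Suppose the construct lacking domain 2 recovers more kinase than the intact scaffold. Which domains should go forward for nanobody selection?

The usual rule drops any domain whose deletion preserves binding, and it can discard a real target.

1. Why might domain 2 still matter?

In COS-7 overexpression pulldowns, talin1 without R8 recovers extra Caskin2, although R8 binds it directly. If this scaffold acts similarly, the nanobodies would leave a site unblocked.

2. What should precede the antigen order?

Compare tag alone, intact scaffold and deletion, each with normal and motif-disabled kinase at similar input. Normalise to captured bait. Persistent motif-dependent binding warrants testing fragments for other sites, whereas binding to the mutant suggests stickiness or another interface. In both cases, test domain 2 alone.

3. How much can we trust those tests, and what if they give no clear answer?

Motif-dependent binding between purified, unmutated domain and purified kinase demonstrates a direct site. A positive fragment in lysate only implicates a region, possibly indirectly. If domain 2 will not fold alone, try a longer fragment and leave it on the candidate list. Order nanobodies first against the domains that bind directly.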